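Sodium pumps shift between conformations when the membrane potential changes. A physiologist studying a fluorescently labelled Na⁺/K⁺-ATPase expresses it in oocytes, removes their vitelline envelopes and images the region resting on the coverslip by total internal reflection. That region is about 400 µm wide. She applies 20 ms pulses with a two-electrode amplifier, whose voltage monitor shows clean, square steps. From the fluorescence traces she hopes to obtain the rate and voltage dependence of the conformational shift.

A quick fit would make the pump too slow and assign its amplitudes to voltages that the imaged membrane never reached. The reason lies in the route that charging current takes.

Treat the contact as a disc of radius a and capacitance per area C, above saline of height h and resistivity ρ. For roughly uniform charging, the current crossing radius r is πr²C(dV/dt). A ring of width dr has resistance ρdr/(2πrh). Multiplying these and integrating to the rim gives a voltage error of ρC(a² − r²)(dV/dt)/(4h). The lag is thus ρCa²/(4h) centrally and half that on average, so a representative value is τ ≈ ρCa²/(6h).

Taking 0.8 Ω·m, 0.01 F/m² and 200 µm gives about 10 ms for a 5 nm gap and 1 ms for 50 nm. Membrane folds increase both.

The coating must therefore raise h with something that conducts, without exceeding the optical depth of about 100 nm. Albumin weakens adhesion but contributes only a few nanometres. Large polyethylenimine (PEI) supplies such a cushion, even though its charge suggests a glue.

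1. Clean coverslips in piranha solution, slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. This demands training, a fume hood and protective equipment. Exclude organics and never seal it.
2. Rinse copiously and store under water. Just before use, dry one with nitrogen and add a cured silicone chamber.
3. Make saline of 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, at pH 7.4.
4. Apply PEI (molecular weight about 750,000) in this saline for 30 minutes at about 8.6 mg/mL, or 200 mM as monomer units.
5. Rinse extensively with saline, leaving the chamber full.
6. Shrink the oocyte hypertonically, peel it and lower it into place.

The actual gap is unknown, so compare underside di-8-ANEPPS responses on coated and bare glass. Unless charging outpaces the pump severalfold, adjust the coating or reduce the contact area. Verify fast rates by cut-open voltage-clamp fluorimetry.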